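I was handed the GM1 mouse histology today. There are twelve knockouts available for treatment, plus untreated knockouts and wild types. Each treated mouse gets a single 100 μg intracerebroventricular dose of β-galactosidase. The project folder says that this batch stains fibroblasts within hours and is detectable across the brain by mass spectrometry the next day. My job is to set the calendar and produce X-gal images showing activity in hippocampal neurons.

What stands out is that I need signal inside neurons after just one dose. Nothing in the folder times that. Fibroblasts have direct access to enzyme, and bulk mass spectrometry counts it wherever it sits. A next-day brain would probably give me blue vessels and pale neurons even if delivery were working.

I will therefore take eight mice at 48 hours, when neuronal staining should be visible. That estimate has only a narrow, qualitative basis, so the other four go at 96 hours in case arrival is slower. Nobody has asked about onset, so I need no first-day group.

Can I afford the wait? The fraction of activity left is 2^(−t/H). Borrowing the fibroblast half-life of about nine days for H, I keep roughly 86% at two days and 73% at four. Neurons may differ, but that looks cheap beside missing the signal altogether.

I will score CA3 and the other neuronal layers apart from vessels, with both control groups alongside. If the first set shows only vascular staining, I will wait for the second before touching the dose.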